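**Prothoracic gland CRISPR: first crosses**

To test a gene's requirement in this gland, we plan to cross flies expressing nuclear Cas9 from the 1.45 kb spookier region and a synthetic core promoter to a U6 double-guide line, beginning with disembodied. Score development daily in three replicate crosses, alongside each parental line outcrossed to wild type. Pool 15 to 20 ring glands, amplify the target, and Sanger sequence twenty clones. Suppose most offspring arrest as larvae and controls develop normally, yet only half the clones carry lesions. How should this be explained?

Lesions in half the clones are compatible with effective disruption of disembodied in the prothoracic gland, causing arrest through ecdysone deficiency. The ring gland also contains the corpus allatum and corpora cardiaca, and dissections carry along other tissue, all contributing unedited templates. The polyploid prothoracic cells may retain some intact copies while making too little hormone, and deletions that remove a primer site go uncounted. Ten of twenty clones is also imprecise, fitting a true fraction of roughly 30 to 70%.

Since the guides are ubiquitous, could leaky Cas9 in the brain account for the arrest? That would require disembodied to be needed there for molting, whereas its larval role in ecdysone synthesis lies in the prothoracic gland. Stray cutting would also add mutant clones, so it cannot explain the intact ones.

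Normal development in both parental outcrosses shows that neither transgene alone causes arrest. We would record this as the expected loss-of-function phenotype, with the clone count probably underestimating editing in the hormone-producing cells.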